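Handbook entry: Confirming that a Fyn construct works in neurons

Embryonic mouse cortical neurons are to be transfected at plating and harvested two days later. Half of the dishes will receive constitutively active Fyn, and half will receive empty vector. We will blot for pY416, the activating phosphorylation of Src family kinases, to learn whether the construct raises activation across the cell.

Use whole lysates for this job. They can mislead after Csk knockdown in these neurons, which barely moves total pY416 while raising the share that co-purifies with surface proteins. That experiment needs a surface pull-down alongside its input. These dishes receive constitutively active Fyn, however, which strongly raises pY416 in the lysate itself.

1. Harvest Fyn and vector dishes together on ice, so that culture age and handling match.
2. Lyse with protease and phosphatase inhibitors, because the phosphate can otherwise be lost during preparation.
3. Load equal protein from both conditions on one gel, so that they share a transfer and an exposure.
4. Probe for pY416 and a loading control. Keep the bands below saturation, since a saturated band understates an increase.
5. Compare normalized pY416 across independent pairs, to separate the construct's effect from variation between cultures.

A pull-down-to-input ratio would miss this activation, because active Fyn lifts both signals together. Skip the surface labeling and judge the construct by the ordinary lysate blot.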